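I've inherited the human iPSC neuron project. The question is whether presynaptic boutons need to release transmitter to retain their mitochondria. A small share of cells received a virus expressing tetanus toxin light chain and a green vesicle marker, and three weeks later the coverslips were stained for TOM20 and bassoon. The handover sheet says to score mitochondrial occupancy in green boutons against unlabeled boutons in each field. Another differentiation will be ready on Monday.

I should compare green boutons in toxin wells with green boutons in sister wells given a marker-only virus. Very little protease is needed to cut VAMP2, so an axon can stop releasing without ever looking green. The sheet's reference group could therefore contain many silent boutons, wherever I set the threshold. If half were silent, I would see only about half the real difference in occupancy, however many I scored.

On Monday I'll split the differentiation and apply the two viruses, aiming for equally sparse labeling. Scoring only unmistakably green boutons in each arm also matches any viral preference for cell type. I'll choose contacts onto cells with no green soma or dendrites, treat coverslips as the units, and block by differentiation.

Spare coverslips will get evoked FM dye loading to confirm the block. The evidence for unlabeled silent terminals comes from one culture system, so I'll also stain ours for uncleaved VAMP2, picking bassoon puncta with that channel hidden, and see whether unlabeled boutons lack it more often in toxin wells. Finally, I'll compare overall firing, because a well-wide change could move mitochondria too.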